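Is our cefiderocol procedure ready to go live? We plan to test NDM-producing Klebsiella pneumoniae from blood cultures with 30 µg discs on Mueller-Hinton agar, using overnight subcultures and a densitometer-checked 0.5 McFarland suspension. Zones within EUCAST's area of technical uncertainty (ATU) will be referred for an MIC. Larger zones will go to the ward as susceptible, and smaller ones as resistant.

Best answer: A heavy inoculum is the usual worry, but your densitometer takes care of that.

I would look at the assumption that a quick test is only wrong inside its official grey band. When samples cluster near a cutoff and the test is sensitive to its materials, a modest shift can carry many of them right past that band, where nobody checks them.

Your quick test is the disc, and in NDM-producing Klebsiella it errs towards resistance. The probable reasons are MICs close to the breakpoint, differences between disc brands, and the agar, since the drug's uptake depends on iron availability. With some discs and agars, most isolates below the ATU are susceptible in broth. Your wards could be told to avoid a drug that remains an option.

So change one rule before you start: a zone below the ATU doesn't establish resistance. Release only susceptible zones outside the ATU, and mark everything else as pending. Settle those by microdilution in iron-depleted, cation-adjusted Mueller-Hinton broth, at 5 × 10⁵ CFU/mL, incubated in air at 35 ± 1°C for 18 ± 2 hours. Report susceptible at ≤2 mg/L and resistant above that, subject to your current breakpoint table.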